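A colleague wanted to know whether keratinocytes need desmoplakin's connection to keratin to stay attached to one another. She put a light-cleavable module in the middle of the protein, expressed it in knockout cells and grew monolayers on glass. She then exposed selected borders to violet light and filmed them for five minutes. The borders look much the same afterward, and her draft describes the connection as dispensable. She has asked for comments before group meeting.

Movies like these arise when a linkage is unnecessary, but also when it never separates or is carrying little load. This design cannot distinguish those cases.

Separation is the first concern. Tension does not guarantee prompt release of a covalent insert such as PhoCl or PhoCl2c. In talin, even prolonged 405 nm light around 1,000 mW/cm² should not be expected to collapse cells. That knowledge is limited to one protein and lacks an explanation, but turning up the laser invites damage.

I recommend rebuilding with AsLOV2-Zdk2, a noncovalent pair that opens at about one three-hundredth of that intensity. Use V416L, because its slow rebinding limits reconnection between pulses. Wild type is less dependable, and I427T should be avoided. Dark lifetimes are about three minutes at 11 pN and just over one at 16 pN, and exp(−t/lifetime) gives the fraction surviving a pull of duration t. The pair may not suit sustained loads near 20 pN or permanent severing.

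Divide desmoplakin at a site that tolerates insertions. Express N-terminal fragment–mCherry–AsLOV2 alongside Zdk2–YPet–C-terminal fragment in the knockouts, and verify that rescue in darkness requires both.

Film with 514 and 561 nm excitation, since 488 nm would trigger release. Give chosen borders repeated 458 nm pulses, initially about 3 mW/cm² with four scan iterations. Treat a light-insensitive control, combining C450A, L514K, G528A, L531E and N538E, in the same way. Pulse more often if release is weak, provided that control stays unchanged. Track whether the colors part, measure cell area against baseline and check that unlit borders persist.

Finally, pull on the sheet. Disconnected desmoplakin can leave resting junctions intact, with breakage appearing only under external stress. Split position matters too, so consider a second site if the effect remains mild.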